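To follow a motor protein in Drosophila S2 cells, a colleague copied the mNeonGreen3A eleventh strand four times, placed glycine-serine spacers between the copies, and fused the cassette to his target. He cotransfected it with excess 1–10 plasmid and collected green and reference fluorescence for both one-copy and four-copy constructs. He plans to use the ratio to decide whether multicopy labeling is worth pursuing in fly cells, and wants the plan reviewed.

A quick verdict would risk blaming fly cells for a weakness of the repeat itself. Native mNeonGreen3A strands gain little from being quadrupled, probably because hydrophobic contacts tie them up before the large fragment can bind. Spacers and surplus partner do not cure this.

He should rebuild the cassette with only positions 1–13 in each unit, removing the dispensable aspartate and two methionines at the end. Candidates should then receive one or two terminal aspartates per unit, with or without a phenylalanine-to-tyrosine change at position 12. The spacers and folded fusion partner stay. Crucially, the candidates must compete as four-copy arrays against his existing cassette, since a lone strand has no neighboring repeat to stick to.

With the reference encoded on the tag's transcript, he should gate on a large-fragment marker and calculate B, the median green-to-reference ratio. B(4)/B(1) gives the gain, while an intact-protein control exposes gains inflated by a feeble single tag. A good redesign may roughly double single-copy brightness. That expectation comes from human cells, and the mechanism is inferred, so he should check brightness, spectrum and aggregation in S2 cells himself.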